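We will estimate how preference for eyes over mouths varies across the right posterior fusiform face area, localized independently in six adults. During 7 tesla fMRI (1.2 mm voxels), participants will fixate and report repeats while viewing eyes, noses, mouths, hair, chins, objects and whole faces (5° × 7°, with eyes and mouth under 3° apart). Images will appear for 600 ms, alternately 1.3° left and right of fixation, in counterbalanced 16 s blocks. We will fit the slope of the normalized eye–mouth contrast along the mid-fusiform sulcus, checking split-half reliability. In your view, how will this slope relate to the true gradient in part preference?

Let's start with what a voxel responds to: blood oxygenation changes driven by everything that differs between blocks, including where the image falls on the retina. If eyes sit above mouths, a map of visual field elevation could imitate a map of part preference. So suppose we had no part tuning at all. To get a slope, we would need receptive fields that distinguish positions under 3° apart and shift systematically in elevation along the sulcus. That would be a serious concern in early visual cortex. In the fusiform face area, receptive fields span several degrees, overlap heavily near the fovea and show weak elevation order, so both parts fall within largely the same fields. We should expect only a small contribution, and the left–right alternation is shared by both conditions.

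Next, we have vascular gain. Voxels near veins respond more to everything, so a uniform eye advantage could look graded, and it would replicate across halves. Normalizing the contrast removes most of that common scaling, and scattered veins are unlikely to line up into the same trend in six people.

Finally, we have blur. A spread of roughly 2 mm, against a region a centimetre or more long, softens the ends of a gradient but largely preserves its slope. Noise in the contrast mostly widens our uncertainty.

We should therefore expect the fitted slope to track the true gradient in direction and approximate size, perhaps slightly flattened. It will describe voxel-level preference in normalized response units per millimetre.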